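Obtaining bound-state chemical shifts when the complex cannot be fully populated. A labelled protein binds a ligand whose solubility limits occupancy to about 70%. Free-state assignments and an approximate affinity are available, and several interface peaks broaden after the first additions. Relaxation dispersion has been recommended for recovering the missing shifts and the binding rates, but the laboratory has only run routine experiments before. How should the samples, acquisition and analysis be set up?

Use ¹⁵N CPMG at low occupancy, where peaks remain visible.

1. Titrate first and fit the lineshapes in TITAN to estimate Kd, koff and bound shifts. This may suffice.
2. Prepare 0.5 mM protein at 0, 5 and 10% occupancy, matching buffer and cosolvent. The free sample reveals intrinsic exchange.
3. At two fields, record a reference and about 14 frequencies (25 to 1,000 Hz, three duplicated) with a 40 ms constant-time delay. Allow one to two days per dataset, and have the facility check power limits.
4. Fit globally in ChemEx. Then koff is kex(1 − pB), and kon is koff/Kd, using the titration Kd. Exchange within the complex can raise the bound R2, making equal-R2 fits underestimate the occupancy, pB. If pB falls well below the titration's prediction, check concentrations, then fix it at the predicted value, float the bound R2 and report both fits.
5. Add the fitted shift differences to the free shifts, taking signs from the titration.

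If exchange is too fast, cool the sample or use R1ρ.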